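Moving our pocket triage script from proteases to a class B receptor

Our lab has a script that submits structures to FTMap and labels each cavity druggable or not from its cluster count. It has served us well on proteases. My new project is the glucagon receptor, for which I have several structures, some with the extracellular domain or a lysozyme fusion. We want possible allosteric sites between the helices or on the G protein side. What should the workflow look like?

The change that matters most is to the script's decision rule. If it demands the customary 16 clusters, expect it to throw away something like two in five real interior allosteric sites, including some that bind potent compounds. The likely reason is partly competition: there are only so many clusters, the peptide pocket and lipid sites claim some, and the rest can be scattered over adjacent spots. Don't just type in a smaller number, because none has been validated. Have the script compare positions within each structure.

Start by cutting away the lysozyme and extracellular domain, leaving the seven helices, and complete any truncated side chains. Otherwise probes get wasted on irrelevant surfaces and false holes.

Submit that model to FTSite as well as FTMap. FTSite merges nearby hot spots and sorts by contacts with the protein, so it can catch what FTMap's individual counts miss. Accept anything in the top three of either program, remembering that FTMap starts numbering at zero.

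Give the failures a second look. Where hot spots occupy one cavity, with centers roughly 5 Å apart or closer, total their clusters and sort again. Accept the pocket if it now makes the top three, though support for this rescue is only anecdotal.

Repeat for every structure available and take a pass in any of them, since conformation alone can shift a count about twofold. Use counts to order your follow-up. Superimpose the crystallized ligands and lipids too, as the winner is often an orthosteric or lipid site.

To test the script, strip known modulators from related receptors and look for a hot spot within 5 Å of each. If your shortlist misses them, allow more ranks for the family.

Finally, relabel the output "candidate". Nobody has measured how often it is wrong, and modulator-free structures may reveal fewer sites. Neither server models the membrane interface, so an empty lipid-facing groove might still bind something.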